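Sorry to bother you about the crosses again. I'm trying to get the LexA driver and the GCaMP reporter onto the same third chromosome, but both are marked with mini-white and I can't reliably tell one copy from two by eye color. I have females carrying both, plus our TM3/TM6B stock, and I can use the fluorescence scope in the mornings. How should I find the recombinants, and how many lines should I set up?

Screen by fluorescence and set up five to eight lines. Assuming your females carry the driver on one third chromosome and LexAop-GCaMP on the other, only recombinant offspring from a balancer cross will inherit both and glow.

First check the insertion sites. If both are at the same site, such as attP2, you'll need a reporter inserted elsewhere.

- Cross 15 to 20 virgin females to TM3/TM6B males across three vials, flipping every two or three days.
- Screen about 200 larvae for the expected pattern, using reporter-only larvae as a negative control. Expect about 5% positives for inserts 10 cM apart, and screen more if they're closer.
- Raise the positives, favoring Tubby ones, since TM6B can be scored in larvae.
- Cross eight to ten positive males individually to three or four TM3/TM6B virgins each, allowing for a few failures.
- Confirm fluorescence in each family, then intercross recombinant/TM6B siblings (Humeral, and non-Stubble if your TM3 carries Sb). Keep the best two or three lines.

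Resting GCaMP can be dim, so prod the larvae while looking. If expression is still too faint, set up 30 to 50 single-male crosses (more for inserts under about 15 cM apart), favoring the darkest eyes, and PCR each father for both LexA and GCaMP once his vial has larvae.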